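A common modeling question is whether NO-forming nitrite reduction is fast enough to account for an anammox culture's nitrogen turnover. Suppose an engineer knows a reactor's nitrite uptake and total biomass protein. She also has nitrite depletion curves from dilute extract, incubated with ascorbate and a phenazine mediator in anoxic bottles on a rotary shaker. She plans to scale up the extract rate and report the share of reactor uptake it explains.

Such curves arise as enzyme converts nitrite to NO, which escapes into the headspace, so their slopes reflect incubation conditions. Extra headspace helps, but shaking can lower activity despite speeding gas exchange. Scaling up could therefore suggest a false shortfall. She should first remeasure with 0.3 mL standing undisturbed in 20 mL vials for two to four hours. Because the effect is poorly characterized, she should include shaken replicates and blanks for both treatments, using the standing rate unless shaking proves beneficial. Even then, artificial donors cannot establish flux in living cells.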